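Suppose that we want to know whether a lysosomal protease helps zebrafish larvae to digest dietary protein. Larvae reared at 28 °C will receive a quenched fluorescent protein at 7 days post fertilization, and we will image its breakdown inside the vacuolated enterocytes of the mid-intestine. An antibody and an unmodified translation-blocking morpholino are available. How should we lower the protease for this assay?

Begin with the habits of the target cells, which engulf the fluid around them. A reagent that crosses membranes poorly can still work in such cells, because so much enters that a small escaping fraction may suffice.

These enterocytes drink from the gut lumen, and enough swallowed morpholino gets beyond their endosomes to act. Assuming otherwise would cost us needless gavage, or send us to egg injection, which has largely faded by day 7 and could make the protease look dispensable.

Simple immersion gives useful, partial knockdown in this segment. Put 6-day larvae in 20 µM morpholino in fish water for 24 hours, and keep it present throughout the meal. Treat siblings with a matched control oligo. If the protease is stable, allow about 48 hours of exposure. Stain for it within the uptake segment, and measure how much remains before interpreting unchanged digestion.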